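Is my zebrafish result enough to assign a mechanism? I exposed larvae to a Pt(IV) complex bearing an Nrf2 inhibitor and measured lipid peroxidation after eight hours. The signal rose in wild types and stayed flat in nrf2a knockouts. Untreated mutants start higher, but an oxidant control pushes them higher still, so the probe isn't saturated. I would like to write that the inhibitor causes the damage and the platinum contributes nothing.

Best answer: Not yet, because your mutants may never have received much active drug. Pt(IV) frees both payloads only when reduced, and Nrf2 helps maintain the reductant supply. Losing it could raise the baseline and slow activation together. Your oxidant rules out only a ceiling.

Give both genotypes vehicle, complex, cisplatin, free inhibitor, and cisplatin plus inhibitor at matched doses. Cisplatin needs no reduction, so if it works in mutants while the complex fails, suspect uptake or activation.

The deciding measurements come from washed larvae collected at several times. Measure total platinum for uptake, and use LC-MS of intact complex and freed inhibitor for release. Less release at similar uptake means activation is impaired. If both match, your result supports target dependence, although the inhibitor could still be sensitizing larvae to platinum.

A glutathione assay cannot substitute, since protein cysteines can also reduce Pt(IV). Labs disagree about glutathione's role, and fish may differ from cultured cells. Check by depleting it in wild types with buthionine sulfoximine and remeasuring uptake and release.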